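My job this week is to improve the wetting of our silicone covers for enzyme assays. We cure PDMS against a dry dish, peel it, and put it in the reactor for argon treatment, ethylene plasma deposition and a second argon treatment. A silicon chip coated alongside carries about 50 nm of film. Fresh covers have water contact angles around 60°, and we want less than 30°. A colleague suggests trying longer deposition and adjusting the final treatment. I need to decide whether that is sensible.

A hasty diagnosis would blame a coating that collapsed during casting, and would send me off to fix a step that cannot be at fault. That failure arises when plasma forms a skin on liquid PEG and silicone is then poured over it. If the liquid is deeper than roughly 50 μm, the wrinkles probably cannot reach the floor for support, and the peeled face behaves like bare PDMS. In that process I would drain the liquid to 20–30 μm before touching the reactor settings.

Our covers are already cured when they enter the reactor. The film grows directly on a solid, with no liquid beneath it and nothing cast over it afterward. My colleague's ordinary optimisation is therefore the right move.

I will try two and four times the present deposition time, checking thickness on a silicon chip in each run. Then I will hold the best thickness fixed and vary the final argon treatment. I will measure several spots per cover at the same delay after coating, and repeat after storage, because treated silicone tends to lose its wettability.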